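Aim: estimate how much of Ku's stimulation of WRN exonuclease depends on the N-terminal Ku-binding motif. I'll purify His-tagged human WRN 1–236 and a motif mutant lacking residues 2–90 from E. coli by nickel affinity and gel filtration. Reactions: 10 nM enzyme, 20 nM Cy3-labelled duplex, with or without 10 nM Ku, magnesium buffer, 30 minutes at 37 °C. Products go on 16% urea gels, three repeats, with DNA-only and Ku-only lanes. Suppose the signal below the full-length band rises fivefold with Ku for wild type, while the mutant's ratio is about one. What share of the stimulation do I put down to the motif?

The comparison only works if the mutant is still a functioning nuclease. The Ku-binding motif sits within roughly the first 20 residues, but the exonuclease domain begins near residue 38. Deleting 2–90 therefore removes part of the fold, including the metal-binding catalytic residues D82 and E84. This protein will be inactive and probably misfolded.

Its ratio of about one would just be background divided by background, whether or not the motif matters. The mutant lanes without Ku should show this by looking like the DNA-only lane.

I'll replace the deletion with W18G, or a short deletion confined to the motif, and first confirm that its activity without Ku matches wild type. Then I can compare stimulation by Ku using background-subtracted initial rates from a time course.

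No share of the fivefold stimulation can be assigned to the motif from the present mutant, because it has no activity for Ku to stimulate.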